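An immunologist might naturally assume that T cells able to kill a tumour will multiply on meeting it. Yet some kill without measurably dividing, possibly because tumour cells give too little of the extra stimulation that division requires. A screen for multiplication throws those killers away.

Fungal geneticists risk a similar error when they count colonies to measure cell fusion. In species whose nuclei merge early, mutants that cannot merge them fuse normally but yield few colonies, probably because the fused cells stall or die. Both tests demand something beyond the event of interest.

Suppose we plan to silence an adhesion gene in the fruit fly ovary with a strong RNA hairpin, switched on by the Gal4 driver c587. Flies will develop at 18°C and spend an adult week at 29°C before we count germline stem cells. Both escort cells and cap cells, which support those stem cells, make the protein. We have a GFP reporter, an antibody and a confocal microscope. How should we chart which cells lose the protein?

The handiest chart, the green glow of the reporter, also carries an extra demand: enough GFP must accumulate to be seen. Wherever detection asks more than the effect does, real cases go uncounted. Silencing corresponds here to killing or fusion, and fluorescence to multiplication or colonies. A chart of the glow would be too small, and could pin any stem cell loss on escort cells alone.

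Gal4 can deplete a protein where its reporter is invisible, probably because a little hairpin is enough. With c587, expect depletion in the dark cap cells as well as in escort and early follicle cells, even after cool rearing. So stain for the protein under the exact temperature schedule of the experiment. Identify cap cells by position, shape and an independent marker such as PZ1444, compare them with cap cells in control flies, and attribute the phenotype to the whole set of depleted cells.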